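Anyone engineering microbes to turn acid into alcohol would assume that the quickest enzyme is best. From my reading, though, a sluggish variant can look ordinary in flasks and win in the fermenter, possibly because it spares cells a build-up of reactive aldehyde.

Fly geneticists meet something similar when using a heat-activated gene to start DNA replication. The customary 37 °C scatters the starts, whereas 35 °C keeps them together, probably because transcription recovers more evenly. The mechanisms differ, but both outcomes improve on easing off.

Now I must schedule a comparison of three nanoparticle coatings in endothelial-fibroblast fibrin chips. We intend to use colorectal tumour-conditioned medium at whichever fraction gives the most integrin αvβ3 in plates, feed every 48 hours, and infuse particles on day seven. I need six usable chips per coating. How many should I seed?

The count depends on the failure rate, and our selection rule rewards maximum drive without testing function. Conditioned fraction is my enzyme speed or temperature, plates are my flasks, and perfusion is my yield or synchrony. Integrin keeps increasing up to two-thirds, but from one-half upward the networks distort and perfuse erratically. Any ordinary allowance for spares could leave me short.

I'll book a pilot week first, centred on one-third conditioned medium from 48 hours. That figure is qualitative and from one line, so I'll add one-quarter. Supplemental VEGF and FGF come out at 24 hours, the schedule on which one-third works. A second set keeps them, as some labs do successfully with unconditioned networks, and both sets get unconditioned controls. I'll pick a condition with tortuous vessels that reliably pass 70 kDa dextran on day seven, then divide eighteen by its perfusable fraction for my minimum seeding number.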